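In bead-based SELEX on human C2H2 zinc-finger arrays, protein made in wheat germ extract yields a DNA-binding motif more often than protein from human HEK293 cell lysate or E. coli-based translation. SELEX finds a protein's preferred sequences through repeated rounds of DNA binding and amplification. Wheat germ succeeds roughly half the time, against less than a fifth for the others, so relying on the native human host can make real binders look inactive.

The expression system is the likely cause, though the mechanism is unknown. Differences in constructs, capture beads and washes could instead explain some or all of the gap.

For a new array, start with wheat germ. The following recipe is workable.

1. Express an N-terminal eGFP fusion in TNT SP6 high-yield wheat germ extract, allowing 5 µL per selection per cycle.
2. Load anti-GFP antibody ab290 onto Protein G Mag Sepharose Xtra, using 1 µL of slurry per selection.
3. Block beads and plates with bovine serum albumin for 15 minutes and wash. Capture the protein for one hour at room temperature and wash again.
4. Bind the DNA library for one hour at room temperature. Use 20 mM HEPES at pH 7 with 140 mM KCl, 5 mM NaCl, 1 mM K2HPO4, 2 mM MgSO4, 100 µM EGTA, 1 µM ZnSO4 and 0.1% Tween 20.
5. Wash extensively, heat-elute and amplify, adding one final PCR cycle with twice the primers and nucleotides.

With random libraries, reduce single-stranded artifacts between rounds using mung bean nuclease. Add 1:10 volume of 100 mM acetic acid to the PCR, then 0.75 U of enzyme, and incubate for one hour at 30 °C. A benefit for genomic libraries isn't established.

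Judge preparations by reproducible motifs, preferably confirmed by another assay. Failed preparations often look just as good by fluorescence and western blot.

Before changing an existing pipeline, test about a dozen C2H2 proteins with known motifs, made in both wheat germ and your usual source. Use the same eGFP fusions, beads and washes on one plate, in duplicate, with an eGFP-only control. If wheat germ recovers clearly more expected motifs, switch. Otherwise, keep your source, although small panels can miss real gaps. If both fail, check capture, washes and library.

The advantage over lysate is smaller with all human transcription factor families pooled. It isn't established for other animals' arrays or other binding assays, so run the same comparison there.

Keep any preparation that already gives a confirmed motif, since sequence preferences agree closely when different sources work. If wheat germ fails, try lysate next, and record a second failure as unresolved.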